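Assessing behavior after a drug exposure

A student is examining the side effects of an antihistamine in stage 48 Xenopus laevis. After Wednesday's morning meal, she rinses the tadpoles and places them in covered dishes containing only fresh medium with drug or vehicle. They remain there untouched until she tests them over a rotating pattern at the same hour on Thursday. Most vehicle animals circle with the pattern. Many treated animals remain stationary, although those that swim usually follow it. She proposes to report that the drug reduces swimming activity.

Stationary tadpoles in this assay should prompt a look at the feeding history. Animals that have recently eaten, or that remain in water containing suspended food, often swim too little to be scored. A day without food is the usual precaution. Here, however, both groups were rinsed and then spent 24 hours in medium with nothing to eat. Satiety does not explain the difference, and the active vehicle animals show that the conditions support swimming. The student's interpretation is reasonable, and her schedule needs no alteration.

The analysis proceeds in the standard way.

1. For each dish, list the animals moving clockwise, moving counterclockwise or doing something else after 15 minutes of rotation. Within the last class, distinguish stationary animals from those colliding or crossing the center.
2. Make the same list for the reading taken 15 minutes after reversal.
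3. At each reading, calculate the fraction stationary, the fraction scorable and the fraction of scorable animals that follow. The last two multiply to give the overall following fraction.
4. Average each measure over the two readings, and compare drug with vehicle, treating each independently exposed dish as one replicate.
5. Present the difference in the stationary fraction, with its uncertainty, as the evidence for reduced activity. Give the directional results beside it, together with the number of swimmers on which they rest.

The wording of the conclusion should match these measurements. Overall following falls in the treated group because fewer animals swim, so that fall does not demonstrate a loss of sight. The treated swimmers appear to detect the pattern, while the vision of the stationary animals remains unmeasured. Nor does the assay distinguish sedation from muscle weakness or general malaise.

Nothing in these observations calls for a longer period without food. The student should return the animals to normal meals when scoring ends and, if the difference is consistent among dishes, report reduced swimming as she proposed.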